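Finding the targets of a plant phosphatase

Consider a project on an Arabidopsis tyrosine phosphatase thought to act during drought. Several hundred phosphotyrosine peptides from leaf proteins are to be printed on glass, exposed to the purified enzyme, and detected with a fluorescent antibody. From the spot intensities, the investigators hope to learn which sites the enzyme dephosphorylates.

The array can only nominate sites, because it measures bound antibody rather than reaction product. Limited evidence from the bacterial phosphatase XopH suggests that even an inactive mutant may give hits, so the plant enzyme needs more than a buffer comparison.

Prepare two slides each for buffer, enzyme and catalytic mutant, with both proteins at, for instance, 10 µg/mL for 2 hours. Define loss as 1 − (treated signal / buffer signal), and hold all comparisons, buffer versus buffer included, to one cutoff such as 70%.

Improve staining and normalization if buffer scores hits or duplicates conflict. If the mutant scores repeatedly, try stripping all slides before staining with 6 M and then 3 M urea, for 20 minutes apiece. Returning signal indicates that protein covered the epitope. Otherwise, check the mutant preparation for activity in solution.

Take hits unique to active enzyme into soluble reactions, alongside a known substrate and a random non-hit. Follow both peptide forms over time by HPLC, and carry into the drought work those sites whose peptides give product.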